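Exon arrays are meant to reveal splicing by subtracting a gene's expression change from each exon's. I read that mismatched summary algorithms exaggerate the gene's change, probably by favouring bright probes, so exons in rising genes falsely appear skipped.

Sucrose preference in mice has a related weakness. An unfamiliar injection can raise water intake, probably from stress, reducing sucrose's share without reducing sucrose drinking. In both, the reference creates the apparent finding.

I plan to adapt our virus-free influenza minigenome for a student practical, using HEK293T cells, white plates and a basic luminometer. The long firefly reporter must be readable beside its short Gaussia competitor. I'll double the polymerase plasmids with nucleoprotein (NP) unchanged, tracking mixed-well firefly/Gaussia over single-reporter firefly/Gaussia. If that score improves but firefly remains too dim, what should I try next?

The score would encourage yet more polymerase. But my single-reporter ratio, like the gene estimate or total drinking, can move on its own account. If firefly alone falls, I could keep improving the score while leaving the students less light.

No change of algorithm would restore that light. Polymerase raised without NP really lowers output, particularly of the long reporter, probably because NP becomes limiting. Extra NP may do nothing alone and still be needed alongside polymerase.

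I'll next double all four plasmids, comparing this with baseline, NP alone and polymerase alone at equal total DNA. Each condition gets separate and mixed reporters, and I'll choose the class recipe by raw firefly in mixed wells.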